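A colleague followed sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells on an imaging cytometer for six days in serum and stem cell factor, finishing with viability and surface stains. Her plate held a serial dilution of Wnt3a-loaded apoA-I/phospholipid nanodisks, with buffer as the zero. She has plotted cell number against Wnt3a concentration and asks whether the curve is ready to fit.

It is not, because carrier dose rises along with Wnt3a. Empty disks can increase total and absolute LSK counts without detectably stabilizing β-catenin, even though HDL suppresses progenitors in fat-fed mice or under LDL stimulation. Part of her curve may therefore belong to the disks.

She should rerun it beside an empty-disk dilution series matched for lipid, apoA-I and feeding. At each dose, for both counts, empty/buffer gives the carrier effect and loaded/empty gives Wnt3a's added effect. Evidence across doses is thin, so she should confirm both curves with independent sorts.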